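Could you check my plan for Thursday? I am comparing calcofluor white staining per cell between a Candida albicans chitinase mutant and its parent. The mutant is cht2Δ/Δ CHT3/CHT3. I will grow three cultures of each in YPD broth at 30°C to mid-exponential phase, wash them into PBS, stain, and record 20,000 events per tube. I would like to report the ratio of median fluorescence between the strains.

A hasty verdict that any chitinase mutant needs special handling would move you out of the growth condition you want to measure. Your YPD plan is sound.

The trouble arises when both copies of CHT3 are missing. Mothers and daughters then stay joined in YPD broth, and each cluster passes the laser as one overly bright event. For that genotype, you would grow mutant and parent on Winge agar at 30°C for 24 hours, restreak for 14 hours, and harvest straight into PBS. Your deletion is in CHT2, and the strain retains Cht3, the main chitinase for cell separation.

Go ahead as usual. Harvest both strains at the same growth phase, stain them identically, and include unstained controls. Take your routine look at a wet mount. Gate singlets by area versus width in forward scatter and then side scatter, and check that the strains retain similar fractions. Divide the mutant median by the parent median for each replicate pair, and report the result as applying to exponential cells in YPD at 30°C.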